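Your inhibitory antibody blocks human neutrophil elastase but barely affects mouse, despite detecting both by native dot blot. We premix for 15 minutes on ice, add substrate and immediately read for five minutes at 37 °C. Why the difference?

My best bet is that the antibody binds mouse elastase more slowly or weakly, and your short, cold premix exposes the difference. A dot blot allows long incubation and bivalent binding to dense antigen, whereas inhibition requires occupying most of the enzyme in solution.

The causes to consider, in order, are:

- Binding is incomplete when you read. Premix for 60 minutes at room temperature or 30 to 60 minutes at 37 °C.
- Affinity is lower, so substrate competes more effectively. Raise the antibody concentration and keep substrate at or below each enzyme's Km.
- Mouse wells contain more enzyme, especially if you matched by activity. Match molar amounts, since inactive enzyme can also consume antibody.
- The antibody binds mouse elastase without obstructing catalysis, in which case you need another inhibitor.

On one plate, compare your current premix with an hour at 37 °C, using 1, 3 and 10 times your usual antibody concentration. Include human enzyme and matched isotype controls, because elastase can lose activity while warm. Adding 0.01% Tween 20 limits losses to plastic.

Rescue by warm premixing points to kinetics, while rescue only by dose suggests affinity or excess enzyme. If neither helps, try labeled elastin, since small peptides can slip past a bound antibody. If you simply need mouse elastase inhibited, use sivelestat.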